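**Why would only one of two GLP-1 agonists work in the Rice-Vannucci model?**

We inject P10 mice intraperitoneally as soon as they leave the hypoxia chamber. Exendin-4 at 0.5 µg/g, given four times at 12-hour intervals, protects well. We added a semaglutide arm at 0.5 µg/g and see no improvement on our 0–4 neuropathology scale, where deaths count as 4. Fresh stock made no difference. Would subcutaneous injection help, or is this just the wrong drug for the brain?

**Best answer**

Check blood glucose before changing anything else. Although these drugs seldom cause hypoglycaemia in adults, your semaglutide dose can cause it in injured pups within 30 minutes, lasting at least a day. Exendin-4 can be tolerated at the same dose. Since low glucose worsens brain injury, the side effect may wipe out the entire benefit. Subcutaneous semaglutide acts more slowly but can still cause hypoglycaemia, so changing route is insufficient.

1. Take glucose readings before dosing and at 30 minutes, 2 hours and 24 hours for both drugs and vehicle. Use injured pups, as healthy ones may respond differently. The rest depends on this step.
2. List deaths by arm and show survivors' scores alongside the full analysis. A few deaths scored as 4 can cancel real protection in the mean.
3. If readings fall, give oral glucose, starting at 2 mg/g. Repeat the readings to see whether more is needed.
4. Titrate each drug separately. Cover about 0.1–0.5 µg/g for semaglutide, beginning with single injections because it is long-acting. A reasonable candidate is 0.25 µg/g with glucose. You want protection with normal glucose and no extra deaths.
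5. Before blaming penetration, compare brain cAMP with vehicle 30 minutes after injection. Both drugs can raise this indirect marker in uninjured pups.
6. Run six groups, consisting of vehicle, your present dose and the lower dose, each with and without glucose. If your present dose protects once supplemented, relative to supplemented vehicle, that supports masking.
7. Measure temperature once pups are back with the dam, since drug-induced cooling could exaggerate any benefit.

The evidence is thin and limited to one strain treated immediately after injury. It does not separate dose reduction from glucose support or exclude cooling, which is why steps 6 and 7 matter. Why the drugs differ is unknown. If your glucose readings are normal, look at exposure, timing and statistical power.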